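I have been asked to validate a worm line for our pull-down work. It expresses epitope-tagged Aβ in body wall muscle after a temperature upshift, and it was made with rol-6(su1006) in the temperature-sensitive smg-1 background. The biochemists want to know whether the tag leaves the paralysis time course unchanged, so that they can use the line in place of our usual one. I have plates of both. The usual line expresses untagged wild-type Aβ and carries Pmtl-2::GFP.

These two lines cannot answer the question, because they differ in marker as well as tag. I might have guessed that worms which already roll would stop moving sooner, but Rollers paralyze later than GFP-marked worms with the same construct. A harmless tag could look protective, and a tag that hastens paralysis could look harmless.

First, and most important, I need a Roller reference expressing untagged wild-type Aβ in the same smg-1 background. A Roller without Aβ will not do, since it has no Aβ-induced paralysis to time.

Second, I will pilot the schedule for each marker. I will move synchronized third-stage larvae from 16°C to 25°C and score every two hours, beginning 12 to 18 hours later. If I include our GFP line, I will start it at 12 hours to catch its onset.

Third, I will score three populations per genotype, totaling over 100 worms, and perform at least three runs.

Fourth, I will plot the fraction not paralyzed against time and find T50, when half are paralyzed. Within each run, the tag effect is T50(tagged Roller) minus T50(untagged Roller).

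Fifth, I can calculate T50(untagged Roller) minus T50(untagged GFP). I expect a positive number, but I will not use it to correct other lines. The evidence for the delay rests on a few integrated strains from one laboratory, and copy number or integration site could contribute. Its cause is unknown, so I cannot assume that Rollers have healthier muscle.

Sixth, I will immunoblot for Aβ about 24 hours after upshift, sum monomer and oligomer signals over each whole lane, and normalize to loading. Weaker expression could also make the tagged line paralyze late.

Finally, if we can obtain an independent tagged GFP line, I will compare it with our usual line. A real tag effect should point the same way in both pairs.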